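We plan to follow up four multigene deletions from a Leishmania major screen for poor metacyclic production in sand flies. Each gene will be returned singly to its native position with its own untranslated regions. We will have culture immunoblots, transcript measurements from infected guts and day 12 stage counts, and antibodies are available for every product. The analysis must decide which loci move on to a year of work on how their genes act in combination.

**Basis for selection.** A locus will advance on the grounds that no single gene suffices only after protein has been assessed in gut-derived parasites. Culture blots and fly transcripts cannot supply that evidence, since an add-back can pass both tests and show no protein in the fly.

**Measurements.** Day 12 midgut smears from each single-gene line will be stained alongside wild type, the deletion and an add-back carrying the locus in one intact piece. Stage and signal will be recorded for each cell. Batches with failed controls will be repeated once the assay is corrected.

**Classification.** Where only the intact locus rescues, each gene will be assigned as follows.

- A gene with normal protein is insufficient alone.
- A gene whose expressing stage is plentiful but unstained will first be retried with another construct.
- A gene with undetectable protein and few cells of that stage is unresolved, as the absence could either cause or follow the arrest.

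**Decision.** Loci whose genes are all insufficient alone will enter the combination study. Unresolved genes will stay on the list of single-gene candidates.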